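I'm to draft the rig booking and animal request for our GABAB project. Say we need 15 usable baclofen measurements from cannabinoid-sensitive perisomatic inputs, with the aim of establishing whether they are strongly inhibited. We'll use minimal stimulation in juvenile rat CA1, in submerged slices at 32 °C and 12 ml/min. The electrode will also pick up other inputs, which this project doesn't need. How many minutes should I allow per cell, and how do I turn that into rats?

My estimate depends mostly on when I learn what each input is. If I put WIN-55,212 last out of habit, every unwanted input gets a full experiment. In our conditions I can put it first, since 2 minutes at 1 µM takes about 40% off a sensitive IPSC and plain washout restores it in roughly 5 minutes.

1. I allow 5 minutes for baseline, stimulating every 10 seconds.
2. I allow 2 minutes for WIN, with no extension to reach a plateau.
3. I allow about 5 minutes for washing, with no CB1 antagonist. Meanwhile I average the sweeps over the dip, failures included, and compare equally long baseline windows. Insensitive inputs stop here, at about 12 minutes. Sensitive ones continue once stably back at baseline, and I discard any that never recover.
4. I allow 5 minutes for 10 µM baclofen, measured during minutes 3–5.
5. I allow 5 minutes for 5 µM CGP-55845, so that recovery can distinguish inhibition from rundown.

That makes about 22 minutes per complete recording. I'll book 27 to leave room for slower washes.

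Next I need the yield. Let f be the fraction of inputs that are sensitive, and r the fraction of those that recover and last to the end. I must start N = 15 ÷ (f × r) recordings. If s is the time in minutes to change a slice, patch and find an input, the booking is about N × [s + 27f + 12(1 − f)] minutes.

I divide that by the usable recording minutes per rat and round up. I also divide N by the usable slices per rat, allowing a fresh slice for each recording, and take the larger answer, raising it if needed to meet our minimum number of independent animals.

I'll take f, r and s from our rig records, update them after the first sessions, and base the request on classifying each input first.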